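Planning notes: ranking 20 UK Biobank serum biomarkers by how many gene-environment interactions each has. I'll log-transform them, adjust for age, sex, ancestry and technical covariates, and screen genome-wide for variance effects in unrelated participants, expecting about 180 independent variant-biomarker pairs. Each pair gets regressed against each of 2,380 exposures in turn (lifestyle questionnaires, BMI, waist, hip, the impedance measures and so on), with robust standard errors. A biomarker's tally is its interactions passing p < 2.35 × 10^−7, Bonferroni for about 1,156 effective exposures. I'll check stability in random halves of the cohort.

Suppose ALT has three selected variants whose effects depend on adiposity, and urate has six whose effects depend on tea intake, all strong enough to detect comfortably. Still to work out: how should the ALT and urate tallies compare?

The tally counts significant variant-exposure tests, so one underlying interaction scores once for every exposure that tracks it well enough. Using the effective number of exposures sets the significance threshold, but does nothing to merge correlated hits.

Would that repetition affect both biomarkers equally? It won't here. Adiposity is recorded dozens of times, as BMI, weight, waist, hip, and whole-body, trunk and limb fat measures, many correlated at roughly 0.8 or above. Tea intake is essentially one question, with a few weak proxies such as coffee intake.

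As a rough estimate, three ALT variants each passing with 15 to 30 body measures give 45 to 90 hits. Six urate variants each passing with one or two exposures give 6 to 12. ALT should therefore outscore urate severalfold despite having half as many distinct interactions. Random halves will reproduce this reversal, because both contain the same redundant measures.

Before ranking, I'll condition each variant's hits on its strongest interaction, including the exposure main effects, and count only independent signals. That should return about three for ALT and six for urate.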